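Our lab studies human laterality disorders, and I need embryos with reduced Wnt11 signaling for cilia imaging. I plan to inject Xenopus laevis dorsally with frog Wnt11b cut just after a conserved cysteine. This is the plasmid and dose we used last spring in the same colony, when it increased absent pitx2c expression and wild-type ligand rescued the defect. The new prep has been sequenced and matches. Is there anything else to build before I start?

The usual approach is to reuse a working endpoint, and its flaw is that potency may not carry over to another ortholog, even with the conserved cysteine kept. Moving to human WNT11 would call for comparing nearby cuts by protein abundance and phenotype.

You, however, are using the same protein, dose and host in which you already showed inhibition and rescue. Nothing is being transferred, so go ahead without new constructs. Inject as before, keep control siblings, and raise a few embryos from each clutch for routine pitx2c scoring while you image the rest.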